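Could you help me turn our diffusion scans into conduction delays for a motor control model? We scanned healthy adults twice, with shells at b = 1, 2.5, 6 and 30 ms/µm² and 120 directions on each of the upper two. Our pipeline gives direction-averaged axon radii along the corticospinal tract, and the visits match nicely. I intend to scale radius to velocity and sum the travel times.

Your delays will inherit any radius bias, and matching visits cannot expose a bias present in both. Before converting, get a second radius from the same scans.

Fit each upper shell with spherical harmonics through order six, using a Rician likelihood. The order-0 and order-2 norms, divided by unweighted signal, are the spherical mean (SM) and spherical variance (SV). Average them within crossing-free segments, aiming for SNR 100.

Evaluate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) with y = √b·SM, then with y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), G is gradient amplitude, δ is pulse duration and D₀ ≈ 2.5 µm²/ms. Fit parallel diffusivity D∥ from b ≤ 6.

A single axonal compartment requires these radii to match about as closely as your visits do. If an offset survives noise simulations and D∥ values of 2.0–2.6 µm²/ms, treat both as effective MR radii and the delays as exploratory. Simply switching to SV is unsafe. It cancels somas, but glial processes can enlarge both estimates, usually SM more, making your delays too short.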